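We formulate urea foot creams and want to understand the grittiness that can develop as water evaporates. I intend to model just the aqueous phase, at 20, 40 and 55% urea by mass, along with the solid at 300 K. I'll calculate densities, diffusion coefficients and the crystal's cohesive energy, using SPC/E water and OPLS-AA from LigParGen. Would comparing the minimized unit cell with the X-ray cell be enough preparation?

No. LigParGen's urea and tabulated OPLS-AA urea are in effect separate force fields, and minimization can hide the difference. With LigParGen, density can be about a tenth too high at 50% urea, and molecules can almost stop diffusing beyond saturation, which you could mistake for a real effect of drying. The ambient crystal, form I, can also become amorphous despite a good minimized cell and a believable cohesive energy, although only one visually judged example supports this.

Proceed in this order.

1. Prepare two complete replacement topologies: tabulated OPLS-AA and GAFF-D3, a GAFF optimized for urea that carries RESP-D3 charges.
2. Simulate experimental form I with both, and with your LigParGen files for comparison. Allow about 10 ns at 300 K and 1 atm, with each box axis free to change separately.
3. Look at the molecules. Accept a model only if the experimental arrangement remains, the cell lengths hover near measured values, and a and b average the same. If everything fails, review the setup and try another force field.
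4. Run your three solutions with each accepted model, and compare density and diffusion with experiment wherever measurements exist. Expect tabulated OPLS-AA to give solution densities within about 5% but excessive diffusion. GAFF-D3 does better on diffusion and cohesive energy. Both overestimate the solid's density.

Why does LigParGen's urea behave this way? Most likely, its much stronger partial charges make the molecules bind too tightly. Its carbon Lennard-Jones parameters also differ, however, and it has an extra angle term, so changing only the charges would leave you with a hybrid model.

Your question depends on both mobility in the drying liquid and the energy of the solid. Replace the entire parameter set with GAFF-D3, and start production when it has cleared steps 3 and 4.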